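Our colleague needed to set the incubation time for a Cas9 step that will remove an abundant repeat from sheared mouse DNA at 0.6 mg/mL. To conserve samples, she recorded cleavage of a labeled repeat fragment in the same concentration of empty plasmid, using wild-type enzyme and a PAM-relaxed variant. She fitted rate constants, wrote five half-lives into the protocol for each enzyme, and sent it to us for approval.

Repeat the time courses in the sheared mouse DNA itself, at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, sampling from seconds to two hours. Such DNA can inhibit much more than an equal mass of plasmid. Wild-type may keep a similar fast rate yet leave most repeats intact, and the variant may cut nothing detectable. Five half-lives only brings a reaction near its plateau, however low that is. Fit the fraction of total target cut to A(1 − exp(−kt)) with A free, choose a loading where A is adequate, and only then set the time.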